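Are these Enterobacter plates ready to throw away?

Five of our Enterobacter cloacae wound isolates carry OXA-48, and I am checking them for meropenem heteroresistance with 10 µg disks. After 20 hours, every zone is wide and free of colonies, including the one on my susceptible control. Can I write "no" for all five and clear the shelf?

Best answer: Write "undetermined" and keep them. OXA-48 producers can have survivors that are invisible at 20 hours, even within wide zones. Photograph the plates, return them to 37 °C and reread at 40 hours in total. Same-species colonies inside mean positive, while a zone that stays empty is screen-negative.

To address drug decay, incubate your control equally long, ideally with meropenem–avibactam disks on the test lawns too. Repeat if the control zone grows colonies. Evidence for this timing is limited, so confirm important results by population analysis profiling.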